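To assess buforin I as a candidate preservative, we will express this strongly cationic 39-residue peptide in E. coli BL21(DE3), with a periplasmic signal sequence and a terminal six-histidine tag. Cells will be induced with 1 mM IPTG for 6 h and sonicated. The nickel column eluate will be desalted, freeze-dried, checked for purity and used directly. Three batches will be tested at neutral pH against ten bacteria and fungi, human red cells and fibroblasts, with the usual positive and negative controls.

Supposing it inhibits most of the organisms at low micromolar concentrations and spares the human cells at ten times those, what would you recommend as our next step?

Low micromolar inhibition with human cells spared at tenfold higher concentrations would be encouraging selectivity, especially across three batches. Six histidines are a noticeable addition to 39 residues, but they sit at one end and are mostly uncharged at neutral pH. The peptide's lysines and arginines should still dominate its behaviour, so the tag is unlikely to explain this profile. The tagged material is also the candidate you would be taking forward.

What remains unknown is whether activity survives the salt, fat, protein and proteases of a real product. I recommend a challenge test in the intended food or formulation, using several peptide doses, untreated and established-preservative controls, and viable counts throughout storage.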